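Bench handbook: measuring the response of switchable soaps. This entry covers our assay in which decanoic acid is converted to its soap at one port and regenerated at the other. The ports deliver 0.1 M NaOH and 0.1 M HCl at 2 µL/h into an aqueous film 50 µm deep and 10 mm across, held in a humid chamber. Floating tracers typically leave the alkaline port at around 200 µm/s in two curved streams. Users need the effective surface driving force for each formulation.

Analyse these recordings as ordinary Marangoni flow. Concentrated feeds can circulate a millimetre-deep bath without surfactant, and such baths need precursor omission controls. Buoyant speed scales with depth cubed, however, so in this 50 µm film it is eight thousand times smaller than at 1 mm, and far below 1 µm/s. Pumping contributes only about 1 µm/s.

1. Record the depth h and temperature, because the calculation depends directly on depth and on viscosity μ.
2. Wait for steady motion before filming, so that the initial surge does not inflate the average.
3. Average particle image velocimetry over about two minutes to reduce tracking noise.
4. Read the surface speed u along the line between the ports, where the shallow-layer approximation is most useful.
5. Calculate Δγ ≈ 4μLu/h over the width L. The typical speed corresponds to about 0.16 mN/m. Tensiometry on separate solutions gives only an upper bound, since the film mixes them.
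6. Report the value as an approximate effective tension difference, and compare formulations at equal depth and feed rate so that geometry does not affect the ranking.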